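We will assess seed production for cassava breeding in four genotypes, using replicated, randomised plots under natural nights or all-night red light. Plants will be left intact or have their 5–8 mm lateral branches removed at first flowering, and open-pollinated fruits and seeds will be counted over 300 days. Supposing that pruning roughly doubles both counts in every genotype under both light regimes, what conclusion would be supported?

Because the plots are replicated and randomised, a consistent difference between pruned and intact plants can be attributed to pruning. Counting over 300 days also makes it unlikely that we are merely seeing the same crop arrive earlier. Fruits and seeds doubling together would mean that seeds per fruit are about unchanged, so the gain comes from more fruits being carried to maturity.

One question is whether inflorescences that would otherwise have aborted produce usable seed. Early cassava inflorescences commonly fail as the young branches beside them become dominant, and removing those branches relieves that competition. The rescued flowers still undergo ordinary pollination and seed filling on a leafy plant, so there is little reason to expect defective embryos. To erase a twofold gain, the viable fraction across all seed from pruned plants would have to halve, which is equivalent to virtually every extra seed being dead. Unchanged seed number per fruit gives no hint of such a reproductive failure. Even a fall in germination from, say, 80% to 70% would leave 1.75 times as many seedlings.

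We would conclude that removing the young lateral branches at first flowering roughly doubles fruit and seed production in all four genotypes, with a similar proportional benefit under natural nights and red light. That would support adopting pruning to increase seed supply from these breeding parents, whether or not night lighting is available.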